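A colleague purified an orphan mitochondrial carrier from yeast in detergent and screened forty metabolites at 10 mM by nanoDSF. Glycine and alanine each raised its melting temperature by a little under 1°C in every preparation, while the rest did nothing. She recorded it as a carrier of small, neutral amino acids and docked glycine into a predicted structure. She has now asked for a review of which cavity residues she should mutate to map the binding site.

Glycine and alanine can raise the melting temperature of a detergent-purified mitochondrial carrier by roughly 0.5–1°C at only 10 mM, even when it transports something unrelated. Her shifts fall in that range, so it is too early to choose residues.

Her replicates show that the shifts are real, but a nonspecific effect repeats too. Two similar molecules may share such an effect, and they can lead a screen simply because the true substrate is missing. She has varied the compound and now needs to vary the protein.

1. She should purify several carriers with known, unrelated substrates, such as the phosphate, ADP/ATP and dicarboxylate carriers, matching her buffer, detergent and lipid where possible.
2. She should melt these and the orphan with each amino acid at 0, 10 and 50 mM. A larger shift at 50 mM settles nothing alone, because nonspecific stabilization can also grow with dose.
3. For each protein, she should calculate ΔTm = Tm(with compound) − Tm(without compound), estimating uncertainty from independent preparations.
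4. She should compare proteins at each concentration. A compound that also stabilizes the unrelated carriers is probably nonspecific. One that shifts only the orphan, or shifts it far more, deserves follow-up, since some carriers do transport these amino acids.
5. She should test any surviving candidate for transport in liposomes, because a selective shift supports only binding. If reconstitution fails, she can seek genetic or metabolomic support.

The nonspecific effect is known from few carriers and its mechanism is unsettled, so her own comparison is a better guide than any fixed cutoff.

For now, her record should say that the shifts are compatible with nonspecific stabilization and that no convincing candidate emerged. Unless the comparison changes that, she should broaden the library before ordering primers. Otherwise she may spend months mapping a glycine site that does not exist.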